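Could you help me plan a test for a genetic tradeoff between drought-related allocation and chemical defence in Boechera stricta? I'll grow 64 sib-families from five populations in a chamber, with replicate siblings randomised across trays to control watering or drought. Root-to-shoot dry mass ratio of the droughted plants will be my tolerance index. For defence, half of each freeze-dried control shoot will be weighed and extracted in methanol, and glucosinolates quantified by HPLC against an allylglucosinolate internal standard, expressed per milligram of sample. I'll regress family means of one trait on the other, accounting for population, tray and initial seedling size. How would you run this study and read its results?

Let's imagine we got the wrong slope despite clean chromatograms and balanced trays. What could we have missed?

Our internal standard corrects extraction losses, but cannot see breakdown before it is added. Myrosinase needs damaged tissue and water, though, so prompt freezing, dry storage and strong methanol make substantial family-specific losses unlikely. B. stricta's main glucosinolates are also distinct from allylglucosinolate, so the standard is suitable.

Could shoot mass manufacture a correlation by sitting under both traits? We measure them on different siblings, so they share no weighing error. Inherited vigour could affect both, but our seedling-size covariate addresses much of that, and we can check root mass against shoot mass on log scales.

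So we run it as planned, with a consistent drought, harvests at the same age, careful root washing and each dried shoot powdered before halving. A negative slope within populations supports a genetic tradeoff between root allocation under drought and constitutive glucosinolate concentration. A positive slope means the traits increase together, while a flat one argues against a strong tradeoff, although 64 families could miss a weak one. We report this as a family-level genetic correlation, which can include maternal effects and does not establish pleiotropy.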